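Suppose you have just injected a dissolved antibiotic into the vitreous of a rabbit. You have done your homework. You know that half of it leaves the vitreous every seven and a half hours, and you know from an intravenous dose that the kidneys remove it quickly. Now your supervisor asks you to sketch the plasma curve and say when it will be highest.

You might say two hours. But drug can linger between vitreous and blood, pushing that to 10–24 hours. Other drugs peak early, and the evidence is mixed, so test yours.

Simulate it twice: once entering blood directly, and once through a transit compartment, dB/dt = k1·A − k2·B. Here A is vitreal drug, k1 is its loss rate, and k2·B feeds plasma. Start with k2 near k1. Sample frequently from the first hour through three vitreal half-lives, continuing to six. Then fix your measured vitreal and intravenous rates, fit k2, and see which curve matches.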